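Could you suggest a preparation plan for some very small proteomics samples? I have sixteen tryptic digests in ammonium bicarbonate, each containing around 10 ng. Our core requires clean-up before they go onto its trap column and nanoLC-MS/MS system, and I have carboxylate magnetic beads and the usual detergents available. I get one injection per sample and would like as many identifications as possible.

Spike in mixed-length polyethylene glycol before the beads go in. With a trap, 0.01–0.1% can turn the usual SP2 clean-up loss into a net gain, mostly among late-eluting peptides.

Leave your SDS on the shelf. Its safe level shrinks from about 5% at 250 ng to about 0.1% at your input, where 1% would sacrifice some three identifications in four.

Dissolve equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% overall. Use 0.75 µL per 14.25 µL of sample. Bind to 300 µg of beads in 95% acetonitrile, rinse twice with 500 µL of acetonitrile, and release the peptides with two 54 µL portions of 2% acetonitrile. Spin out stray beads, concentrate and acidify, finishing with 0.001% PEG 20,000 in the vial.

This has had little replication, so rehearse on a clean standard. Prepare three tubes each with no PEG, 0.01% and 0.1%, plus unprocessed controls. If both doses help equally, use the weaker one.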